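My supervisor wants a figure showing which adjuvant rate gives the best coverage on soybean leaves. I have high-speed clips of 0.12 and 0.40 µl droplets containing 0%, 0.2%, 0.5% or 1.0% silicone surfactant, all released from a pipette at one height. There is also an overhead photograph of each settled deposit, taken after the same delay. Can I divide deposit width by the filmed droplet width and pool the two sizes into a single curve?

Draw two curves of wetted area against rate, one for each volume. Size interacts with concentration, and your proposed division could add a bias of its own. Pipetted surfactant droplets sometimes contain bubbles, apparently more often when they are larger or more concentrated. Their filmed width overstates the liquid present, so your curve could slope downward while coverage increases.

Trace each deposit's area A, rank the rates within each volume, and show the gain between successive rates. For a dimensionless axis, plot √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3). Your two volumes give 0.612 and 0.914 mm.

The evidence on bubbles comes from just one surfactant and plant species, so examine your clips. Flag any droplet whose filmed diameter D₀ exceeds Dₗ by more than the variation at 0%, and estimate its air fraction as 1 − (Dₗ/D₀)³. Should flagged droplets appear bubble-free, verify the volume by weighing a batch. Then see whether the order survives excluding bubbly droplets, whose bursting can widen deposits. State in the caption that the ranking applies to pipetted droplets.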